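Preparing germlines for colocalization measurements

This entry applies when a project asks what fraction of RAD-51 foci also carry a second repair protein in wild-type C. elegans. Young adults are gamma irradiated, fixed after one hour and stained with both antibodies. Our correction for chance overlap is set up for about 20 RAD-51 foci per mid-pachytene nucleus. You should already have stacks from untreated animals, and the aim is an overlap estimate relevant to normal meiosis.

A focus appears when enough RAD-51 assembles on processed DNA to be visible at fixation. Each Gy adds only about 0.7 foci, roughly a third of the conventional 2 to 2.3 breaks, for reasons still unresolved.

1. Estimate the dose as (desired foci − 5) / 0.7, here about 21 Gy. This reflects totals of roughly 12 at 10 Gy and 25 at 30 Gy, and applies between them. Dividing by break yield would leave you well short.
2. Test 0, 10, 20, 30 and 45 Gy, because laboratories disagree and these figures may not hold here. Score at least six gonads per dose over two biological replicates.
3. Count deconvolved stacks taken at 0.2 micrometer steps. Keep to mid-pachytene, since stage affects yield, and omit the heavily stained apoptotic nuclei.
4. Interpolate the dose giving 20 foci and verify it in another batch, because the overlap correction depends on that density.
5. Measure colocalization at 30 Gy or less if possible. By 60 Gy, foci lose their usual preference for the outer thirds of chromosomes, so overlap might not represent normal intermediates.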